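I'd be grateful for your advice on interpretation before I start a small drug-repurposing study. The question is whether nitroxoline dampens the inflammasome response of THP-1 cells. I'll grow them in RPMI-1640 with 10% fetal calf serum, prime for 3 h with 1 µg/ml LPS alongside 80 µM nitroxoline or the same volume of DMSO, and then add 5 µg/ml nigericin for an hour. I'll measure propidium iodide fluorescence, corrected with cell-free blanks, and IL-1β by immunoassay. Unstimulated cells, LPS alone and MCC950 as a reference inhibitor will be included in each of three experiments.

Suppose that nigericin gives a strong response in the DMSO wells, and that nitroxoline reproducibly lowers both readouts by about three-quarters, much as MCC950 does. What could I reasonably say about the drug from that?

The two readouts support each other usefully. Propidium iodide reports membrane permeabilisation, while the immunoassay reports cytokine release, and suppression by MCC950 ties the nigericin response to NLRP3.

One concern is that 80 µM nitroxoline, a metal chelator, might simply poison the cells. To explain a three-quarters reduction, it would have to disable most of them within four hours. Killing that ruptured membranes would raise propidium iodide fluorescence, the opposite of the result supposed. Early apoptosis or metabolic stress with intact membranes is not excluded, but wholesale, silent incapacitation in so short a time in 10% serum is the less likely explanation, and growth inhibition over days would not imply it. Nitroxoline wells without nigericin, checked for ATP and cell number, would address this cheaply.

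The compound is also yellow, and cell-free blanks correct for added fluorescence but not for absorbed light. However, it absorbs mainly in the violet and blue, away from the usual propidium iodide settings of roughly 535 nm excitation and 617 nm emission. A 75% optical loss there is implausible, and would not explain the matching fall in a washed immunoassay.

Timing matters more for the wording. Because the drug is present throughout LPS priming, it could reduce production of pro-IL-1β or NLRP3, inhibit a later activation step, or do both. Reduced pro-IL-1β alone would not explain the protection of membranes, but matching the size of the MCC950 effect does not establish a shared target. Any of these routes would still count as dampening the response.

The reasonable conclusion is that 80 µM nitroxoline, present from the start of priming, reduces nigericin-induced IL-1β release and membrane permeabilisation in THP-1 cells by about 75%, consistent with a dampened NLRP3 inflammasome response. That answers the question posed. A claim of direct or selective NLRP3 inhibition would need further work, beginning with adding the drug after priming, measuring TNF-α and pro-IL-1β, and testing lower concentrations.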